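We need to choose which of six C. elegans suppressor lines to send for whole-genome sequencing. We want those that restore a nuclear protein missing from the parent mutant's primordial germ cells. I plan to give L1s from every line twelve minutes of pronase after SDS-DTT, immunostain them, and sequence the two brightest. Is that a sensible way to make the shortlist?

Your ranking could simply select the lines that admit antibody soonest. Strains with apparently normal cuticles can need anything from 7 to 30 minutes of pronase, so twelve could hide your best suppressor. Instead, view 1–2 µL of each digest under a dissecting microscope every few minutes. As soon as a line shows increasing fragments and loose cells, add 900 µL L-15 with serum to its 100 µL digest, wash, and fix. Rank only preparations that reached that point. Keep any line that remains whole at 30 minutes and fails to stain on your list as untested.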